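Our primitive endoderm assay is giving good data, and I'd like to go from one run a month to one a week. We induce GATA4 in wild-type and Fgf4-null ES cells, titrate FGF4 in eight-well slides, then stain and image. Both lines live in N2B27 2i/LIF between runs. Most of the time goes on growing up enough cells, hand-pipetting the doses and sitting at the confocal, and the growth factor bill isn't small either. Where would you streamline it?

I'd start with cell supply. Freeze single-run aliquots of both lines and thaw on a fixed weekly schedule. Fgf4-null cells can slow badly during long-term culture in serum-free 2i/LIF, so expand both lines with 10% ES-qualified FBS, removing it at least a day before induction.

Next, move to 96-well imaging plates, which need about a third of the cells and medium per well. Prepare one FGF4 dilution series and transfer it with a multichannel. Buy FGF4 as one bulk lot, freeze single-use aliquots with BSA, and drop redundant plateau doses.

Automate imaging at 20x with saved positions and batch nuclear segmentation. If you only need cell fate proportions, flow cytometry is a good alternative. Run the old and new workflows together once to confirm that the dose response holds.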